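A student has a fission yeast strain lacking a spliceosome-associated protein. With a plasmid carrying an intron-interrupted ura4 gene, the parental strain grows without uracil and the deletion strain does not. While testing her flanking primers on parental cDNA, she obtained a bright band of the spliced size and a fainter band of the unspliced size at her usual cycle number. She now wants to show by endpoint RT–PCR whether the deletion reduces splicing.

She should use the same plasmid. A reporter chosen on plates needs replacing when it splices so poorly that even wild type gives barely any band, which can happen because growth requires less product than a gel does. Her parental strain already gives a bright spliced band, so a reduction will be visible. She should grow independent cultures of both strains with uracil, maintaining plasmid selection, and amplify equal inputs at a cycle number below saturation. After checking controls without reverse transcriptase, she can compare the spliced fraction between strains.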